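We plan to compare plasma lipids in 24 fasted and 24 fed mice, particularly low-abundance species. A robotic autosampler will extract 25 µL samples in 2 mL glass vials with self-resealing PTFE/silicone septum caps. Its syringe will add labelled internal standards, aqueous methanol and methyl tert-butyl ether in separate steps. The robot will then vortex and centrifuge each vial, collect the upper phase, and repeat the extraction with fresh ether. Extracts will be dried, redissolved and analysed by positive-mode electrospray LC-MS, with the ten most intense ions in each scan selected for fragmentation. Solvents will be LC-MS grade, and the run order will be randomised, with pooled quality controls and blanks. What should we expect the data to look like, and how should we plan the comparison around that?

The biological expectation is straightforward: feeding should change triglycerides substantially, against a background dominated by phosphatidylcholines. Whether the scarce species can be seen depends on what else reaches the ion source.

Poor recovery is one possibility, but ether extraction is well suited to this plasma volume, and the second extraction and labelled standards cover ordinary losses. Ether evaporation could change volumes, but standards added before extraction preserve the ratios. Instrument drift is addressed by randomisation and pooled controls. None of these warrants a redesign.

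Glass vials and PTFE-faced caps suggest a clean extraction, but that reputation comes from vials whose liner stays intact until injection. Here the needle pierces each septum several times before vortexing, and again before the second extraction. The silicone reseals, while the PTFE film does not. Ether is therefore shaken against exposed silicone, which it is known to swell and from which it can extract siloxane oligomers. These would follow the lipids into the upper phase and be concentrated on drying. Solvent grade has no bearing on that source.

Siloxanes ionise well in positive mode, often as ammonium adducts. The likely result is a ladder of peaks about 74.02 mass units apart, with silicon isotope patterns, appearing in samples and fully processed blanks across much of the lipid range. Its intensity may vary with the damage to each septum. Where these ions elute, they could suppress lipid signals and occupy many of the ten fragmentation slots. Blank subtraction would remove the false features but could not recover spectra that were never acquired, and an exclusion list would leave the suppression untouched.

Some contamination is likely, although its severity cannot be predicted. Abundant lipids should still separate the groups, while scarce ones risk patchy detection and identification. The extraction should therefore use silicone-free closures, or intact PTFE-lined caps removed for each addition. Before study plasma is committed, blanks and spare pooled plasma should pass through the complete revised robotic sequence to confirm that no ladder dominates and that scarce lipids are being fragmented.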